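A deletion found in just one of two sequenced plantlets is easily mistaken for noise. Yet plantlets from one tissue culture line can contain different cell lineages, and the deletion may be widespread. Demanding agreement illustrates a general fault: a filter erases real cases that lack its chosen property.

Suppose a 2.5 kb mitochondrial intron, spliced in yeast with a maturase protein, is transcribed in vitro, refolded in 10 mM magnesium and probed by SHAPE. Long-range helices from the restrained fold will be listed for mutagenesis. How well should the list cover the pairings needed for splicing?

Admission again rests on a single property, so omissions should cluster among cases without it.

| Part | Plantlets | Intron |
|---|---|---|
| Favoured property | Seen in every replicate | Unreactive after refolding |
| Vulnerable case | Unevenly distributed deletion | Probably a transient or protein-assisted helix |
| False inference | No deletion | No pairing |

Suspect an incomplete list, although the shortfall for this intron is unknown. SHAPE restraints capture the dominant refolded state, and minor parameter changes may not restore missing helices. To widen the search:

- Fold the whole intron both with and without SHAPE.
- Reserve tests for helices found only without it, even where a strand is reactive or has a local partner.
- Leave pairings absent from both folds open, since standard folding excludes pseudoknots.
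- Check candidates by breaking each strand and then restoring complementarity.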